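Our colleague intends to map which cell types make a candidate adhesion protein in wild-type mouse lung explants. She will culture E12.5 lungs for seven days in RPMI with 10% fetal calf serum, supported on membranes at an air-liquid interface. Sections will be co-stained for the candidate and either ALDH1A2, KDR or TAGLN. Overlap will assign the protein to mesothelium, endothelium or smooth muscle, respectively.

Assigning identity by overlap assumes that each marker still labels its usual cells, which is unsafe here. ALDH1A2, KDR and WT1 depart from their in vivo patterns in week-old explants, even wild-type ones, though the evidence is qualitative. TAGLN and the endothelial marker EMCN remain much as expected.

She should add EMCN, then stain several independent explants in one run with identically processed uncultured E14.5 and age-matched lungs. After blind scoring, she should keep markers that label their expected structures in both settings. Without a dependable mesothelial label, she should make that assignment in uncultured lungs.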